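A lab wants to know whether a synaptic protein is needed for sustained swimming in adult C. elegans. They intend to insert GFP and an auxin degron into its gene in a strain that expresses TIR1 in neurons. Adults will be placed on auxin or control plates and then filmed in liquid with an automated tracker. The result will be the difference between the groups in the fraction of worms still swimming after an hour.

Start with how activity becomes behaviour. Suppose sustained swimming drops to a floor once the protein's activity falls below some threshold. Let the parent's score be P, the tagged strain's on control plates V, and its score on auxin I.

The measured effect is 1 − I/V. If the fusion alone pushes activity below the threshold, V and I both sit at the floor, and the effect is zero despite perfect degradation. A less demanding behaviour, such as crawling, could still respond to auxin.

Since I/P = (V/P) × (I/V), the comparison captures the whole loss only when V is close to P. The design must therefore protect V.

Leave out GFP unless live imaging is needed, and insert only a linker, a minimal degron and HA. Find edited worms with a separate marker and PCR, and check depletion by HA immunoblot. A smaller tag is probably safer but is not guaranteed, so film both strains with and without auxin in three biological replicates. Seek 1 − V/P near zero and an unaffected parent. If V is low, move the tag.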